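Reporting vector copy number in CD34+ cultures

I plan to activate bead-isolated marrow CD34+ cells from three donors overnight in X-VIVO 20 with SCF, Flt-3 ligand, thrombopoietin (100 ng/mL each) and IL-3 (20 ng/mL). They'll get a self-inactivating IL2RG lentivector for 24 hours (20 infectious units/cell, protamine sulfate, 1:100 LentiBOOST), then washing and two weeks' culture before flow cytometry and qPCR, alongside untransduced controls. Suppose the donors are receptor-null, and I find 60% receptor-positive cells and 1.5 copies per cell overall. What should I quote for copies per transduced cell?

Bulk qPCR averages over cells with and without vector, so copies per transduced cell equal the overall value divided by the transduced fraction. Because the donors are receptor-null, staining above the untransduced control identifies vector expression without an endogenous background. The calculation is 1.5 divided by 0.60, or 2.5. Two weeks of proliferation should also have diluted most unintegrated vector DNA.

One concern is that vector, protamine or LentiBOOST could impair progenitors or skew their descendants. General toxicity would reduce yield without invalidating the ratio, since both measurements come from the same culture at the same time. To make that culture unrepresentative, harm would have to fall strongly on particular cells according to their vector load. That is unlikely with this conventional exposure and modest copy number, and marked growth impairment would show against the untransduced controls. The listed cytokines do not signal through the common gamma chain, so they should not select for corrected cells either.

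A second concern is that some vector-bearing cells may express too little receptor to be counted. If 70% actually carried vector, the answer would be about 2.1. A uniform Poisson model would give 78% and about 1.9, but CD34+ cells vary in susceptibility, which concentrates copies in fewer cells. Finding 60% positive is therefore reasonable without invoking extensive silencing, and any overestimate is probably modest.

The figure to quote is approximately 2.5 vector copies per transduced cell, stated as derived from 1.5 copies per cell overall and 60% receptor-positive cells after two weeks, with receptor expression taken as the marker of transduction. It should be calculated for each donor separately before summarising.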